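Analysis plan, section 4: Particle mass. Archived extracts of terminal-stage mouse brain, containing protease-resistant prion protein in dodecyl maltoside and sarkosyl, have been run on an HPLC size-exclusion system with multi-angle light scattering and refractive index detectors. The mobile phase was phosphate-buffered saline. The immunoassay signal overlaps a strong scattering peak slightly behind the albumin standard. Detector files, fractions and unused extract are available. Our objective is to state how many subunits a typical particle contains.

The samples contained detergent, but the mobile phase had none. Under these conditions, large prions apparently adsorb to the packing until trailing micelles release them near albumin. Those micelles can also dominate scattering, so agreement between retention and detector mass will not count as confirmation.

The primary measurement will be velocity sedimentation of the extract and peak fraction, alongside monomer and size standards. Samples will be density-matched to the top of sucrose gradients, one of which will contain detergent. Truly small particles should remain near the top.

We will also inject detergent alone at the sample concentration. If it reproduces the scattering peak, that mass will not be assigned to protein. Because laboratories report mixed results, we will test our own column with both detergents in the mobile phase, taking earlier elution to suggest adsorption.

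We expect mostly multimers, for which estimates span hundreds of kilodaltons to megadaltons. That expectation excludes early-infection and freshly amplified material, where small oligomers can predominate. If methods conflict, we will report the sedimentation bound with source, stage and standards.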